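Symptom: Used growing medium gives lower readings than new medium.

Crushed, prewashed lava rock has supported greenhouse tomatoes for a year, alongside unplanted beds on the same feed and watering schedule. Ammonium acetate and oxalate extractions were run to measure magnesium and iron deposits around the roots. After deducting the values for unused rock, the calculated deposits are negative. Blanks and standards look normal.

Likely cause: Crushing probably creates easily extracted surfaces and fines that survive washing but are lost during months of irrigation. This loss can outweigh any buildup, so the deduction cannot measure deposits, and a negative result does not exclude them.

Remedy: Present new and used values together as amounts extractable by each reagent. Estimate the relative root effect as planted minus unplanted, using replicate beds watered for the same period. Without independent evidence of deposits, treat the used values as upper limits on the deposits these reagents recover.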